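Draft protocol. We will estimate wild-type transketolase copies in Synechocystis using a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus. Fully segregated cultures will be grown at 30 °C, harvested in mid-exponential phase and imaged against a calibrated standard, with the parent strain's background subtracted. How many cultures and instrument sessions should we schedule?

Comments. Pigment autofluorescence is the obvious concern, but your background subtraction covers it. The schedule depends more on the fact that you count a modified molecule and report on the original. Modification can change how much of a molecule a cell keeps, and every replicate will share that error.

In Synechococcus elongatus, this tag roughly halves protein levels, even when inserted scarlessly, possibly through degradation. If Synechocystis behaves alike, you would report half the true transketolase count with reassuringly tight error bars. The evidence is thin and comes from another species, so leave time to measure your own factor.

1. Grow about four tagged and four wild-type cultures side by side.
2. Book one imaging session, and harvest cells for lysates at the same time.
3. Book mass spectrometry for all eight lysates, comparing shared native peptides normalized to the bulk proteome.
4. Divide the fluorescent count by the tagged-to-wild-type ratio. A ratio of 0.5 would double your estimate.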